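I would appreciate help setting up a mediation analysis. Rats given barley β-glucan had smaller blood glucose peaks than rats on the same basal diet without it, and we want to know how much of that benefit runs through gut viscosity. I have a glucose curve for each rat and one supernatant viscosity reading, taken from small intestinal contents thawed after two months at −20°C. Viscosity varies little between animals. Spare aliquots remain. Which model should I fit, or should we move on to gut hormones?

Remeasure viscosity before fitting anything. Frozen storage can wipe the β-glucan signal from these readings, so your model could find no mediation even if viscosity drove the benefit.

1. Thaw and mix the spares, spin at 12,000 × g for 10 minutes, and make two portions of each supernatant.
2. Hold one, tightly capped, at 80°C for 10 minutes, then mix and cool it. Do this for every rat. Control values may double, and leaving them unheated would inflate the diet effect.
3. Read heated and unheated portions at a matched temperature and shear rate, and tabulate both.
4. Subtract the heated control mean from the heated β-glucan mean. If a difference emerges, regress log heated viscosity on diet, then glucose peak on diet and log heated viscosity.

Interpret any mediation cautiously. Heating rests on limited evidence, and it measures recoverable thickening capacity, which may not be what the rat experienced. Compare fresh and stored portions from a few new animals to check. Your present readings give you no grounds to abandon viscosity.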